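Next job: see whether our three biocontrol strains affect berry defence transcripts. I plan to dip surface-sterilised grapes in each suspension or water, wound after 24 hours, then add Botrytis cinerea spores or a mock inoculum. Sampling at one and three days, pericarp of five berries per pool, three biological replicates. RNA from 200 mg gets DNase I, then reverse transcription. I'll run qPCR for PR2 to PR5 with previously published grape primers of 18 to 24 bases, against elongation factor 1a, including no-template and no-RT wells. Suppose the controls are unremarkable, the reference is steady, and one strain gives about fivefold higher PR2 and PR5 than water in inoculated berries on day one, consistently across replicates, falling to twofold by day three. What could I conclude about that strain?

I could conclude that this strain increases PR2 and PR5 transcript levels in Botrytis-inoculated berries, by about fivefold on day one, with the advantage over water fading by day three. That is good evidence of an early boost to this part of the defence response.

Could the primers be reporting dimers or unintended products instead? Dimers form most readily when target is scarce, so any substantial contribution should show in the no-template wells, and the no-RT wells cover genomic DNA. A similar background in treated and water samples would also tend to shrink the ratio. To create this result, an unintended product would have to outweigh the real one, specifically after treatment with one strain, in two separate assays using established grape primers. That is too unlikely to alter my reading. The steady reference and agreement among biological replicates support a real difference of roughly 2.3 cycles.

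The mock-inoculated berries will tell me what kind of effect it is. If the strain raises these transcripts there too, it induces them without needing the pathogen. If the increase appears only with Botrytis, that fits priming. The narrowing at day three could mean either that the induction subsides or that water-treated berries catch up as infection develops, which I can see by comparing each group's reference-normalised levels across days. Lesion measurements would then show whether the stronger early response comes with less rot.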